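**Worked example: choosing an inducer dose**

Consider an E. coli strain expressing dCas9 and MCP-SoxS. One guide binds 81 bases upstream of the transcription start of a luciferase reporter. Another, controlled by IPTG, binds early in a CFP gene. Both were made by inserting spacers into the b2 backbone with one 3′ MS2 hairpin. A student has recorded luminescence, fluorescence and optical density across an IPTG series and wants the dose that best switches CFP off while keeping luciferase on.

Most people would first plot both reporters against IPTG and take the lowest dose that represses adequately. For this strain, that is the correct procedure.

A redesign would be worth considering if the repressor were a plain sgRNA sharing dCas9 with an MS2-bearing activator. The plain guide seems to win the contest for the protein and can suppress activation even with nothing to target, although reports of this effect are mixed. These two guides, however, were built in the same backbone. Neither has a scaffold advantage, and the CFP guide can repress despite recruiting SoxS because it binds downstream of the promoter.

The student should therefore subtract the blanks, divide each signal by optical density and express it relative to the culture without IPTG. The working dose is the lowest one that brings CFP down to the required level while preserving luminescence. Moderate doses are preferable because any pair of guides can saturate dCas9. A routine non-targeting control at the chosen dose checks that activation holds, and no recloning is needed.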